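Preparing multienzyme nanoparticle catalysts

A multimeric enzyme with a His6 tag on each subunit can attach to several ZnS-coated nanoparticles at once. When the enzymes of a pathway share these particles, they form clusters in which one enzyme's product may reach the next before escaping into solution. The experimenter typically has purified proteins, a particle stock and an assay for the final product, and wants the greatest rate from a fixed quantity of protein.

Load the particles in the order of the reactions. Add the first enzyme, mix gently, wait 10 minutes, and continue down the pathway. Premixing generally yields less flux, and reverse loading less still, probably because rapid, tight attachment determines neighbors. With quantum dots, a further improvement can come from adding 1/N of the particles before each of the N enzymes, again at 10-minute intervals. This refinement is unproven on nanoplatelets. Findings vary across laboratories, so test both procedures against premixed and particle-free triplicates at equal enzyme concentrations, without shaking.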